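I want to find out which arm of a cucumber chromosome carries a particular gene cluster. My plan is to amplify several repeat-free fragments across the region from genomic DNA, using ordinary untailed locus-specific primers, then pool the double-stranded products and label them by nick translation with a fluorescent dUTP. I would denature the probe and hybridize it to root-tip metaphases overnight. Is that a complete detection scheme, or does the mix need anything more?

Yes, it is complete.

There is a similar-looking cucumber experiment in which the obvious mix loses signal. In oligo-painting, each probe molecule can carry two shared non-genomic flanks, which stay accessible after hybridization and recruit labelled secondary oligos. When that probe is a double-stranded PCR product, its strands offer four different binding sequences. Supplying both flank sequences and both reverse complements then paints more brightly than supplying one secondary per flank.

Your products are double-stranded too, but you are making them from genomic DNA with untailed primers. They contain only genomic sequence, so they have no artificial flanks for secondaries to recognize. No number, dose or choice of flank secondaries would add dye at your locus. Nick translation puts the fluorophore into both strands, and each strand brings its own label when it binds.

Follow the standard procedure:

1. Amplify the repeat-free fragments, purify them and pool them in roughly equal molar amounts, so that the whole region is represented.
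2. Nick-translate with your fluorescent dUTP to give pieces a few hundred bases long, which penetrate the preparation well, and remove the free nucleotides.
3. Dissolve the probe in your normal formamide, SSC and dextran sulphate hybridization mix.
4. Denature the probe and the chromosomal DNA, apply a coverslip and hybridize overnight at 37 °C in a humid chamber.
5. Wash as you normally do for a directly labelled probe and counterstain with DAPI. No antibody or other detection layer is required.
6. Image the probe and DAPI channels in well-spread metaphases and overlay them.

Go ahead with the nick-translated pool as planned, and assign the cluster to an arm from the position of its signal relative to the centromere.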